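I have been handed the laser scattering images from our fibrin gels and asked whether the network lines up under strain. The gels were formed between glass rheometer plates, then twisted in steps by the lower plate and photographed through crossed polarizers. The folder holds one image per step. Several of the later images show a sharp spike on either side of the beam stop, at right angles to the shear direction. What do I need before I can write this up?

These images collect light from everything the laser crosses, and each strain step brings different glass into the beam. The plates or optics could therefore produce my spikes, even through crossed polarizers, and I would mistake them for aligned fibrin.

I will photograph the empty fixture at several lower-plate angles, including those used, with identical optical settings. One blank might land on a clear patch. If spikes appear, I will clean and remeasure, then exclude any persistently affected sectors from every image before plotting intensity against azimuth. Until then, their origin is undetermined.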